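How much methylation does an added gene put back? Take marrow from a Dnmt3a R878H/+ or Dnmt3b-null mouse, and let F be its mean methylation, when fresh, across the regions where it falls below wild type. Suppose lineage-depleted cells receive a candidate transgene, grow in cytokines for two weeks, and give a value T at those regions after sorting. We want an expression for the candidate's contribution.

The final reading combines the starting level, a background gain B and the candidate's contribution R, so T = F + B + R. In both genotypes B is positive, because cells cultured with empty vector alone are more methylated at these regions than fresh mutant marrow. Thus T − F suggests rescue even when R is zero.

An empty-vector arm, transduced in parallel, cultured identically and sorted the same day, gives E = F + B. Provided the transgene does not alter which cells are enriched, subtraction cancels B. Include that arm and report R = T − E.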